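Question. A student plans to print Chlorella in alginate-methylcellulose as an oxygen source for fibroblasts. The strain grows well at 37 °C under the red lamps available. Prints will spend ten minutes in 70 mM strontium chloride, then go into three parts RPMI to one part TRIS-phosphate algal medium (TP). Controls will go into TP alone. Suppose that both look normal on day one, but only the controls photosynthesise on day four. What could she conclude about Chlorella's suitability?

Model answer. Body temperature is the obvious concern for an alga, but this strain grows well at 37 °C.

The real difficulty is that her groups differ in two ways: where the cells live, and what they meet first on leaving a processing bath. Cells that could live in a medium don't necessarily survive every route into it, and harm from a transfer may take days to appear. It then looks just like intolerance of the medium.

Here, only the test prints pass directly from the crosslinker into a mostly mammalian medium. She could conclude that this sequence fails, but to call Chlorella unsuitable might be to discard a useful organism.

Printed Scenedesmus can die over several days after the same transfer, yet lives in the same blend if first soaked in TP. The reason is unknown, so for Chlorella this is a suspicion to test. She should add a third group, fully submerged in TP for five minutes immediately after the strontium is removed, and only then placed in the blend. A quick rinse would be a poor test, since it does little for Scenedesmus. She should measure photosynthetic yield in all three groups on days one, four and seven, allowing the whole week for recovery. If soaked prints approach the controls while unsoaked ones fail, Chlorella tolerates the blend, and the five-minute soak belongs in her protocol.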